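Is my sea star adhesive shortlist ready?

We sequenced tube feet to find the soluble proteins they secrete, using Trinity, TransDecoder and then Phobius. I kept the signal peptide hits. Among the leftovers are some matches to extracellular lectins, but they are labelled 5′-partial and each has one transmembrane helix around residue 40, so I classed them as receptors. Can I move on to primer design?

Best answer: A lone helix near residue 40 in a 5′-partial relative of extracellular proteins could well be a displaced signal peptide. With no in-frame stop in the way, TransDecoder translates from the transcript's edge, potentially turning untranslated sequence into a false extension. Phobius then sees the hydrophobic core too far inside and reports a membrane span.

For each lectin, walk upstream from the helix to the first methionine you meet, remove all earlier residues and run Phobius again. Adopt that start only if you get a signal peptide, and leave sequences without such a methionine unresolved. Treat your other leftovers with early helices likewise, even those labelled complete. Pool the recovered proteins with your hits before excluding any that still have helices.

Some may really be receptors, since shortening a true anchor can also produce a signal peptide call, and nobody can promise you an error rate. Before ordering primers, flag the edited entries, check that homologs start nearby and make sure the deleted stretch is not conserved.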